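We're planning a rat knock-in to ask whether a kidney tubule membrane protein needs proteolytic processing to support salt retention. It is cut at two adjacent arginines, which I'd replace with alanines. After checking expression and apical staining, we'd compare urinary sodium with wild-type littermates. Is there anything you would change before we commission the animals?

Your sodium values will reflect both lost cleavage and any other harm the edit does. In mouse EpCAM, two alanines give a knockout-like animal despite normal abundance and localization, while one glutamine or leucine gives milder disease. That may or may not carry over to your protein. Start by changing only the arginine before the cut to glutamine, and check cleavage in cells and kidney. Compare survival, histology and sodium handling with wild type, substrate knockouts and protease knockouts. Provided the two knockouts separate, keep the allele unless it resembles the substrate knockout.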